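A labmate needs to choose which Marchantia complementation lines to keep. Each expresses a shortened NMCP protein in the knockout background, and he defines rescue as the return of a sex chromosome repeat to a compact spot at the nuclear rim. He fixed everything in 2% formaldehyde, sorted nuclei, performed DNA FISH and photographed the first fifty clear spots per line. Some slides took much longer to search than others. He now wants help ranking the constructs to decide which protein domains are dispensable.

Most people would begin by ranking the lines on mean distance from spot to rim. That ranking could mislead, because formaldehyde fixation that works in wild type can suppress or abolish FISH signal in a mutant, however abundant the repeat. If the most altered nuclei went dark, his fifty clear spots would make a poor construct look like a rescue. The slow searches are a reason to count the blanks.

I would repeat the preparation starting at 0.1% formaldehyde, which is 250 µL of 16% stock made up to 40 mL. He should pilot 0.3% and 1% alongside it in wild type, the knockout and the complemented lines, all for thirty minutes under vacuum at one temperature. The pilot matters because 0.1% rests on qualitative evidence from a single repeat.

He should then select one concentration that preserves DAPI outlines and gives signal in a similarly high fraction of nuclei across lines. Wild type should remain compact and peripheral, and each line should keep its nuclear size and shape through hybridization. Only then should he rank constructs by signal volume and edge distance, listing detection rates beside them.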